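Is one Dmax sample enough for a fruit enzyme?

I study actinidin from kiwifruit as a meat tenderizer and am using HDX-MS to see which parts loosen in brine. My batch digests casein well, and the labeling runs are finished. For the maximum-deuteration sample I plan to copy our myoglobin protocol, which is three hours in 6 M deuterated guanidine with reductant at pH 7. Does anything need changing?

Your batch digests casein, so it might also digest itself before guanidine disables it. Peptides containing its cleavage sites would then vanish from your Dmax sample, beyond rescue by any quench.

Run your protocol twice, once on enzyme fully inhibited with E-64 beforehand and once with solvent only. The E-64 run provides maxima for the endangered peptides. Because E-64 bonds to the catalytic cysteine, get that peptide from the plain run, provided it survives. Evidence is limited to one other enzyme, so see whether E-64 actually restores any missing signals.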